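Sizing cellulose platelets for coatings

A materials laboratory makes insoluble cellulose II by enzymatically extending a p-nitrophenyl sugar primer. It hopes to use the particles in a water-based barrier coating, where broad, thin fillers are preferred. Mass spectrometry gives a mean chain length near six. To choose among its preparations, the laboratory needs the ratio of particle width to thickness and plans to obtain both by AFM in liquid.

An AFM image arises as a tip follows particles attached to a surface, so it reflects the surface's influence as well as the particles. These oligomers present rigid sheets on mica but softer, rounded, poorly tracked features on graphite, despite its apparent suitability for an aromatic label. Thickness is roughly 4 nm either way, and therefore cannot vouch for width.

Mica is accordingly the support to use. A freshly cleaved, untreated 1 cm² piece receives 60 µL of a 4 mg/mL aqueous dispersion and dries in room-temperature air for 16 hours. It is rinsed with deionised water, gently cleared of droplets with carbon dioxide, and enclosed by a hydrophobic border. After this sets, 220 µL of 50 mM sodium acetate, pH 5.0, is added.

Gentle tapping (0.25 N/m, 5 nm tip radius) provides several profiles per isolated sheet. Width is divided by height only where outlines reproduce on retrace and rescanning.

The supporting evidence is sparse and the effect of drying unknown, so the ratio applies to mica-bound, dried and rehydrated platelets.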